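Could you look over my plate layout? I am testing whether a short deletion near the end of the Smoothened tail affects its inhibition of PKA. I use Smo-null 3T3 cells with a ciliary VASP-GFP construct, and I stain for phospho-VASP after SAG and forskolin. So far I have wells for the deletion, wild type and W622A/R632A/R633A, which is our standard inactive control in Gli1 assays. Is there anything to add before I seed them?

Yes, add A635S and the uncomplemented null. Your triple mutant is inactive for Gli1, but you should expect it to lower phospho-VASP much as wild type does. With your present layout, every well could look alike, and you might discard a perfectly good assay.

A635S puts a serine where PKA would phosphorylate a true substrate, which is thought to make the kinase release SMO. Use it as your reference for defective suppression, allowing that it may fall short of the null. Not every lab sees the same pattern, so keep the triple mutant and check both in a pilot.

Next, duplicate the plate for Gli1 qPCR, because your deletion could also lose transcription while keeping suppression. Match ciliary SMO across the expressing lines. Apply 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes, tuning the latter to an intermediate, H89-sensitive signal. Compare replicate means of phospho-VASP over GFP, each corrected for local background.

Should the deletion still suppress, try pertussis toxin (100 ng/mL, 16 hours) to test Gαi/o involvement, with SSTR3 as the positive control. Present the imaging and qPCR side by side.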